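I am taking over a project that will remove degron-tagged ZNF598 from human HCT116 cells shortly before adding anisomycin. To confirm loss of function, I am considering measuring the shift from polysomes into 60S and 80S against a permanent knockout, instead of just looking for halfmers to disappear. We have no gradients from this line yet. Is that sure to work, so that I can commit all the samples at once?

No, although it is the right place to start. Halfmers can remain in anisomycin-treated human cells lacking ZNF598, so watching only them could make successful degradation look like failure. The shift depends at least partly on ZNF598, but my line's 80S response might differ.

I will first run undegraded and knockout cells in triplicate, with and without drug, at a piloted time. I will measure changes in polysomes, 60S and 80S, listing halfmers separately. I will commit the samples once some signals separate those controls, and otherwise revise dose and timing.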